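Dear student,

Sparse labelling is meant to light up a few neurons so that their branches can be traced. A dilute driver vector switches on a fluorescent one. Yet the dilution that suits the hippocampus can leave cerebellar Purkinje cells dark, probably because they need more driver copies to trip the switch.

Microbiologists meet something similar when seeking bacteria that restore penicillin's action against a resistant strain. The usual penicillin dose reveals strong inhibitor producers but can miss weak ones, which appear at ten times that dose. In each case, needing more looks like being incapable. Now to your plan.

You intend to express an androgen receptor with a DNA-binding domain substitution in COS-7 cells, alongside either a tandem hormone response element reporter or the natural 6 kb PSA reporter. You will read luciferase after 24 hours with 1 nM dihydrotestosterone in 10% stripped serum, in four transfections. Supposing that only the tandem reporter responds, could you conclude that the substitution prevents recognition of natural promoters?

You would be judging two targets at one strength, which might fall between their thresholds. Your hormone is the driver or the penicillin, and PSA could be the dark Purkinje cell or the missed producer. You might blame the substitution for something that normal receptor does too.

Even with wild type, PSA can barely move at 1 nM and rise about twentyfold at 10 nM, while tandem elements already respond strongly at 1 nM. The mechanism is untested and findings vary between labs, so check in your cells. Run wild type and variant on both reporters with vehicle and 1, 3, 10, 30 and 100 nM, normalizing to receptor protein. Claim a PSA defect only where wild type responds clearly and the variant falls short.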